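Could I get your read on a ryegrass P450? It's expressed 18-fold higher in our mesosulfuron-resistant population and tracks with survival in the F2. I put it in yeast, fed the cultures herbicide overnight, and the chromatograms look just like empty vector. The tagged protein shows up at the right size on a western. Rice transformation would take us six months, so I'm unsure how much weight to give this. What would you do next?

I'd give the yeast result little weight until you know the assay works, since a western doesn't show that the enzyme is active. The possibilities, likeliest first, are:

1. The enzyme is misfolded or short of electrons. Use an untagged version with a plant reductase, as in WAT11, and add 0.5 mM 5-aminolevulinic acid at induction. Try chlorotoluron and diclofop too, since turnover of either would show it's functional.
2. The feed misses real activity. Cultures can oxidise an easier substrate yet give nothing with a sulfonylurea that the enzyme accepts, possibly because uptake is poor. Incubate microsomes (1 mg/mL) with herbicide at 20 and 200 µM and 1 mM NADPH for an hour at 28 °C, pH 7.4. Look for O-demethylated and hydroxylated products by LC-MS against vector and no-NADPH controls.
3. The gene is a passenger. A linked gene or shared regulator could explain both the expression and F2 results.

I'd run the microsomes first, alongside a known sulfonylurea metaboliser such as CYP81A12 with bensulfuron-methyl. Include extract from treated resistant leaves to show which metabolite to look for.

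If that's negative, try transient expression in Nicotiana benthamiana, which takes about a week. Transgenic rice callus also gives you a mesosulfuron dose response in six to eight weeks, without regeneration. A positive in either justifies the six months, while negatives in both, with expression confirmed, would send me to other candidates.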